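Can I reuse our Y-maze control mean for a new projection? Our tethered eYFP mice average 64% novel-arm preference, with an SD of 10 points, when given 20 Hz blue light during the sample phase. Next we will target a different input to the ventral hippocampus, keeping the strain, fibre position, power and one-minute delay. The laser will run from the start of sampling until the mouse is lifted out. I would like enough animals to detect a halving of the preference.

Yes, 64% is a reasonable planning value. An old control mean becomes unsafe when illumination moves into the delay and test. Under that timing, even mice without an opsin can drop to chance, possibly because the flashes compete with exploration while it is being scored. Your laser stops when sampling ends, just as it did for your existing controls, so those animals already represent the condition you intend to run.

Do the ordinary calculation. Your controls sit 14 points above the chance level of 50%, and halving that margin gives a difference of D = 7 points. For 80% power at a two-sided 5% level, the number per group is about 16 × SD²/D². Here that is 16 × 100/49, or 33 mice. Add a few to cover missed injections and misplaced fibres.

Run fresh eYFP controls alongside the opsin group, since the historical figure serves only for planning. Confirm that they exceed 50%, and then compare the groups. Nothing about your light timing calls for an extra pilot or a lowered baseline.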